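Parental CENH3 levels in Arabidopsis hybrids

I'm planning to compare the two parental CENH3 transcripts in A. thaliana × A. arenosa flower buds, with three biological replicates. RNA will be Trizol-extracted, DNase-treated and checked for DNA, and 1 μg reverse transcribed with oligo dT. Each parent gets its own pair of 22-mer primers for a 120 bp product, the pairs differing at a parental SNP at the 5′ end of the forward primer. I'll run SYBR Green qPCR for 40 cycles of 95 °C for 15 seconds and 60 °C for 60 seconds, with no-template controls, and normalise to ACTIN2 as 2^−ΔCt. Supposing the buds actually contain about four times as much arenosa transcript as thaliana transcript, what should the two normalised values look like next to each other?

The comparison depends on each primer pair amplifying only its own parent's transcript, so the position of the SNP matters. Polymerase extends from the 3′ end. A mismatch at the 5′ end of a 22-mer leaves 21 consecutive paired bases and barely affects annealing at 60 °C. Once copied, the products match the primer perfectly anyway.

Both pairs will therefore amplify both transcripts. With one unit of thaliana and four of arenosa, each reaction sees all five. The true fourfold difference should give a gap of about two cycles, but that gap will disappear. Small efficiency differences could leave an offset unrelated to parental expression, and neither ACTIN2 normalisation nor no-template controls would reveal the problem.

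To recover the ratio, place the SNP at the 3′ end and check specificity and efficiency on each parent's cDNA and known mixtures, or sequence a shared amplicon and count alleles.

As designed, the two normalised values will be roughly equal, about 1:1 instead of 4:1, because each reports total CENH3.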